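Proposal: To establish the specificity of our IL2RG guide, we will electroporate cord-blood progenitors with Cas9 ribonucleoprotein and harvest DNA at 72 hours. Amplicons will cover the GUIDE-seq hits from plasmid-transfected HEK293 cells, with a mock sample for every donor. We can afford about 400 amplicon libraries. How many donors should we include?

Review: The donor count depends on the panel, and yours is inherited from a different experimental system. Replication sharpens estimates of what is measured, but anything omitted at the selection stage is omitted from every replicate. GUIDE-seq can overlook uncommon breaks, and progenitors may rank sites differently from HEK293 cells, possibly owing to chromatin, repair or delivery. Twenty donors could thus agree on an underestimate.

Cell-line hits can all be at background in primary cells even when computationally predicted sites are edited, so a specificity claim needs both sets. Before allocating libraries, run COSMID with up to three mismatches in the 19 PAM-proximal bases, and pool its output with your hits. Expect dozens of sites. With sixty, edited and mock progenitors from two donors would use 240 libraries. Reserve the remainder for confirming weak signals in further donors, including a patient if possible.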